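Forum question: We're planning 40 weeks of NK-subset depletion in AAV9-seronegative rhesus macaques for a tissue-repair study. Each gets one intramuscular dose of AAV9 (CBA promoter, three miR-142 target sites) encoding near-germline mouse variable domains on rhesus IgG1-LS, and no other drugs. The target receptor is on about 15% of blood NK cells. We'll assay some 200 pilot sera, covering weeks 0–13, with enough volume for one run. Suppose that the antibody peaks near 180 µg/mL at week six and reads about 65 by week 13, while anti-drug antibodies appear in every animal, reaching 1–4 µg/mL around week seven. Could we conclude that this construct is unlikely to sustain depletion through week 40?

Let's start with the pessimistic arithmetic. Falling from 180 to 65 µg/mL in seven weeks means halving roughly every five weeks. If that continued for another 27 weeks, we would have a little over 1 µg/mL. But that extrapolation suits an injected dose with nothing replacing it. Transduced muscle keeps secreting, and vector-expressed antibody often overshoots before settling to a plateau. Two points cannot separate that from continuing loss.

Next we have anti-drug antibodies in every animal. Their bad reputation in macaques comes largely from heavily mutated anti-HIV antibodies, where strong responses drive the drug to very low levels, often within weeks. Here we have near-germline, albeit mouse, variable domains, miR-142 sites limiting expression in antigen-presenting cells, and 65 µg/mL remaining six weeks after the response reached 1–4 µg/mL. Taken at face value, that response could occupy only a small fraction of the drug. It could accelerate clearance or grow later, and excess drug can mask it in the assay, but its presence alone doesn't establish failure.

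We also need to ask how much antibody is enough. Protection against a virus may demand high concentrations, whereas we are coating a receptor on a small lymphocyte subset, probably a modest sink. Our 65 µg/mL is about 430 nM, and even 1 µg/mL is about 7 nM. Assuming ordinary nanomolar affinity, which is a guess, even the pessimistic endpoint could give substantial occupancy, although tissues will see less and occupancy doesn't guarantee killing.

What could mislead us is an assay that counts neutralised antibody as available drug. With only one run, we should measure drug by capture on the target receptor, and then keep following the pilot animals by flow cytometry with a non-competing marker.

So no, these results would not show that depletion is unlikely to last. Late failure remains a risk that 13 weeks of sera cannot settle, but we would have no good reason to abandon the construct.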